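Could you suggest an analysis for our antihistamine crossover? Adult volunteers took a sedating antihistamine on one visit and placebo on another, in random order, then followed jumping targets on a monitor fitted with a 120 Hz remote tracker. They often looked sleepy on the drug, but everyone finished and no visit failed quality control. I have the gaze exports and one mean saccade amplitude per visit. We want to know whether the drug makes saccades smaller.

Using people as their own controls won't protect you if they are tracked worse on the drug. Heavy eyelids can interrupt the signal, and one brief interruption can turn a large saccade into smaller fragments. This is possible even when most visits lose less than 1% of their samples.

First, obtain the percentage of invalid samples within each visit's analyzed trials. Inspect each person's drug-minus-placebo difference in loss, and graph amplitude against loss. Make sure the treatments share a range of loss values, or the adjustment will be guesswork.

Next, fit `amplitude ~ treatment + period + (1 | participant)`. The random intercept handles the repeated visits.

Then comes the essential fit, `amplitude ~ treatment + period + percent_invalid + (1 | participant)`, with loss as a linear slope. A reviewer may say you should never adjust for something the drug causes. However, the route from drug to obscured pupil to fragmented saccade is an instrument artifact.

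Publish both treatment estimates and the slope with confidence intervals. If the effect fades, say that these data cannot separate it from signal quality. Drowsiness could drive both dropout and truly smaller saccades, so adjustment may also remove some real effect.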